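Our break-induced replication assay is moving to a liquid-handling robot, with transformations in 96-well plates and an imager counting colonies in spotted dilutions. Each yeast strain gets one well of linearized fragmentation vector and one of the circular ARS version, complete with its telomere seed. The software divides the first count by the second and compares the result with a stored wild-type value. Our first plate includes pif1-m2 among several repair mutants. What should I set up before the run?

Fill every control well with a seed-free CEN/ARS plasmid carrying the same marker. Your present circle needs no repair, yet it can yield no pif1-m2 colonies, so the software could return an undefined or inflated efficiency. Use equal DNA amounts and the same cell preparation for each pair of wells, and divide linear by control counts after correcting for the fraction spotted. Measure wild type afresh, because changing plasmids shifts the ratios. The evidence covers only one vector and background, so compare both circles on a pilot plate.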